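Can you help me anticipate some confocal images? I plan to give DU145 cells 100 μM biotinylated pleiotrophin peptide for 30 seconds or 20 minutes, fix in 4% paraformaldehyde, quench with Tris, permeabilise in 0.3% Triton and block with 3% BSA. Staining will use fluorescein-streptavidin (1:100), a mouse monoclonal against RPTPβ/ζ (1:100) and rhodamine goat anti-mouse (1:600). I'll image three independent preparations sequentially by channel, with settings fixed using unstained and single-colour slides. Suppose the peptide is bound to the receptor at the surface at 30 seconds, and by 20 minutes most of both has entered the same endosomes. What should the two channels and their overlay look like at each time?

If these images misled you despite clean controls, the likeliest step would be adding streptavidin to permeabilised cells. It can then reach the biotin on mitochondrial carboxylases, which BSA does not block. Unstained slides would miss this, and a peptide-treated, green-only slide would pass it off as peptide.

To change your reading, that background would have to swamp or imitate the endosomal signal. Some is likely, but it should be green only, mitochondrial in shape and the same at both times. It cannot readily produce a shift from the cell edge into receptor-positive vesicles, and 100 μM of a fixable, lysine-rich peptide should give ample signal. Nonspecific sticking of either fluorescent reagent is similarly independent of time and should be modest after blocking. A no-peptide slide stained with streptavidin and a no-primary slide would show both backgrounds.

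At 30 seconds, expect green and red to outline the cell, perhaps patchily, giving a yellow or orange rim in mid-cell sections. There may also be faint internal green from endogenous biotin and some red from receptor in transit. At 20 minutes, the rim should be much weaker, and both channels should show matching cytoplasmic puncta, often towards the nucleus, that appear yellow in the overlay. Some green-only spots from excess peptide uptake would be unsurprising. Judge overlap by matching positions, since the hue depends on gain, and read it as a shared compartment, since confocal resolution cannot demonstrate binding.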